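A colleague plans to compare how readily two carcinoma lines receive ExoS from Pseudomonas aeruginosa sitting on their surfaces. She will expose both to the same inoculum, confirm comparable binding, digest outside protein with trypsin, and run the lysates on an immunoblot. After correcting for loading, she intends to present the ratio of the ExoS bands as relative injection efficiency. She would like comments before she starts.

Protection from trypsin shows that a protein was out of the enzyme's reach, and says nothing about how it got there. Injected ExoS is spared, and so is anything that internalized bacteria contain or secrete. Her binding control does not close this gap, because lines with about equal binding can differ several-fold in both uptake and protected ExoS. That is known for rat MTC and MTLn3 cells infected with bacteria lacking native effectors and carrying ExoS on a plasmid. For her pair, it needs checking.

She should keep the blot, call its signal protease-protected, cell-associated effector, and add separate counts of bacteria inside and outside the cells.

One serviceable approach uses parallel chamber slides, initially at 10^7 CFU/ml for 3 hours. Using the same medium, dose and time as the blot is a reasonable precaution without a demonstrated benefit. She should stain outside bacteria with anti-lipopolysaccharide antibody, then fix, permeabilize and stain all bacteria in another color. In control wells that skip permeabilization, every stained bacterium should show both colors. She should then score roughly 150 cells per condition over several independent infections, treating bacteria with the second color alone as internal. Each strain needs its own counts, since ExoS affects uptake.

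The useful comparison is between two ratios across the lines, one for internal bacteria per cell and one for band intensity. A consistent excess of internal bacteria in the line with the darker band makes the blot ambiguous, however small the counts. It does not show that those bacteria supplied the protein, as host Rho/ROCK activity could be raising uptake and injection separately. Dividing signal by uptake is therefore unjustified. Matching counts weigh against an uptake explanation, although secretion by internal bacteria could still differ.

I recommend approving the plan with both measurements reported, and reserving "injection efficiency" for the case where both lines are essentially free of internal bacteria and match in binding and viability.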